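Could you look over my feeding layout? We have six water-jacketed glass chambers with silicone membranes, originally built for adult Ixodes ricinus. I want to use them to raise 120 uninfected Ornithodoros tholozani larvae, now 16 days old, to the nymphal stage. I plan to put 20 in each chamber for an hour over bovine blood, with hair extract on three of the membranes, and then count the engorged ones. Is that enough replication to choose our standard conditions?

More replicates are unlikely to help, because all six chambers put a membrane between the larvae and their food. O. tholozani larvae seem to lack the size to feed that way, and an attractive scent would not overcome that. Bathe them in the blood overnight instead.

Set your circulating bath to 35°C and rack three 1.5 mL conical tubes in it. To each, add 100 µL of heparinized bovine blood, collected within the week and negative on Borrelia PCR, followed by five larvae. Yours already qualify, as the working age runs from 14 to 32 days. Keep to five, since groups of 20 are unvalidated.

In the morning, pipette away the blood, wash the ticks three times using phosphate-buffered saline, and lay them on tissue to dry. Most should be alive. Tally fed and dead larvae against the total, and note the elapsed time, whose optimum is still open.

Isolate each engorged tick in a ventilated tube in a dark incubator at 25°C and 80% relative humidity. Repeat for unfed survivors in seven days, and adopt the routine once nymphs emerge.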